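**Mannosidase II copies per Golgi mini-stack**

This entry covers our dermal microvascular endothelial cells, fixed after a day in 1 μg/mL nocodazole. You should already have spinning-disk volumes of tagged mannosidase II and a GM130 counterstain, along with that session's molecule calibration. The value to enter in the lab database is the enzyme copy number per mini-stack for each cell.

1. Build masks from deconvolved GM130 images, keeping touching pairs whole. This makes detection independent of enzyme abundance.
2. Record each mask's length L and convert its background-corrected enzyme signal to copies. Check angled objects, whose lengths are easily misread.
3. **Count stacks as n = max(1, round(L/l)).** Use l = 0.6 μm until you have an electron microscopy value. This step matters most because about half the objects may be dimers, making per-object averages roughly 1.5-fold too large.
4. Review objects with n above two, which may be crowded, and short ones with double signal, which may be end-on pairs.
5. Enter Σ copies / Σ n for the same masks, so that the denominator is stacks. Include the observed dimer fraction.
6. Compare with monomers alone, and vary l and the threshold to gauge sensitivity. List the classes separately unless dimers carry about twice the signal, since pooling assumes equal content per stack.
7. Validate some pairs by super-resolution or electron microscopy, because findings vary between labs and length alone proves little.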